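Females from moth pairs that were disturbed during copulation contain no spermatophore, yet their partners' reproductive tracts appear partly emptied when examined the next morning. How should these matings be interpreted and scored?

Score them as interrupted copulations with no spermatophore transfer, separate from both successful matings and pairs that never coupled. Moths build the spermatophore during copulation, so a male can commit secretions well before the female receives a finished one. He probably went on producing it after separating, which would explain both observations. In Spodoptera exigua, a male separated five minutes into mating can complete it outside the female, though you would need to check this in other species.

1. Record coupling, duration, spermatophore presence and male depletion separately. Count these pairs as positive for coupling and negative for transfer, but exclude them from natural failure rates if you caused the disturbance.

2. Check the male's genitalia and container for a complete or partial spermatophore. Finding one supports this interpretation, although it is easily lost overnight, so watch a few freshly separated males. Record it as produced but not transferred.

3. Open the bursa and look for loose secretion or fragments, then examine the spermatheca for sperm. A spermatophore should still be recognizable the next morning, so digestion is unlikely. If you find sperm, score the female as inseminated and check her mating history.

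4. Compare the males with virgins and fully mated males of the same age, dissected at the same hour, because tract fullness varies and refilling begins overnight.

Don't reuse either partner as a virgin, since the male is depleted and the female may have received early secretions. If you need the females alive, hold them individually and score egg hatch, because unmated females also lay.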